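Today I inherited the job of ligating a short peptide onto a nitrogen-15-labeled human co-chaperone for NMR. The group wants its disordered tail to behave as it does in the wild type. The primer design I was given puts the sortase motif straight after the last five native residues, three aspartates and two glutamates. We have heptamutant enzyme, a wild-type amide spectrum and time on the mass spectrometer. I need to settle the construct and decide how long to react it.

My first instinct is that a mobile tail needs no linker, but those five residues are all acidic. A patch like that can hold back ligation even when it is accessible. It may hinder the motif's leucine from entering the enzyme's pocket, though charge has not been proved responsible and examples are few.

So I will redo the primers with one glycine before the motif, leaving the standard one after it. I could get down to roughly half an hour with a ten-residue glycine-serine linker, but staying near wild type is the whole purpose. I will budget an afternoon at room temperature instead.

For a trial run, I will mix 50 µM protein with 10 µM enzyme and our own peptide at its planned concentration, then take a sample every half hour for four hours. I will express product area as a fraction of product, substrate and hydrolyzed protein together. Any acetonitrile peak at +41 Da belongs with its parent.

Once product stops rising, I will purify it and overlay its amide spectrum on the wild type's, remembering that unassigned junction residues tell me nothing.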